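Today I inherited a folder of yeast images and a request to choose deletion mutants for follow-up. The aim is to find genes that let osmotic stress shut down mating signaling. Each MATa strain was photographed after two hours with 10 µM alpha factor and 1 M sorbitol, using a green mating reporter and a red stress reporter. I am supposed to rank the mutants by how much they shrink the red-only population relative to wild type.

Sorbitol and high-dose pheromone were in the same tube, and I have no viability data. That pairing can kill roughly a third of cells in two hours. Since dead cells stop making GFP and may fluoresce red, my top hits could simply be the mutants that survive best.

Before ranking anything, I will repeat the treatment using 0.75 M KCl, which should leave only about one cell in twenty dead. That estimate comes from one background and may not hold for deletions, so each strain needs its own check. I will compare untreated cells, each stimulus alone, and the combination, staining with 0.01% methylene blue at the start, at two hours, and at the endpoint. Blue cells over total cells, from several hundred counted, gives the dead fraction.

I will then drop dead cells using a reporter-independent criterion, list the excluded fraction beside each mutant, and check treated reporter-free cells for red background. Only differences that persist among living cells will earn a place on my shortlist.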